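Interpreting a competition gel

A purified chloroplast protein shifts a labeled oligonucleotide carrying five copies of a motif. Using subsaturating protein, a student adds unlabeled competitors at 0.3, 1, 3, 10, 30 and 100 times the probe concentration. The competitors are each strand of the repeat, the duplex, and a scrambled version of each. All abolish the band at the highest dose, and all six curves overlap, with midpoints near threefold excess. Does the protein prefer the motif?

Loss of a band can conceal selectivity when a single large dose lets a weak competitor win by abundance, or when the preferred strand is never offered. Here, both strands and the duplex were tested, and the doses span the range of partial competition. A preferred DNA would have displaced the probe at a lower dose than its scramble. Compare the midpoints in the ordinary way. Since they agree, report that binding is nonspecific among the sequences tested. No further assay is needed to support that conclusion.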